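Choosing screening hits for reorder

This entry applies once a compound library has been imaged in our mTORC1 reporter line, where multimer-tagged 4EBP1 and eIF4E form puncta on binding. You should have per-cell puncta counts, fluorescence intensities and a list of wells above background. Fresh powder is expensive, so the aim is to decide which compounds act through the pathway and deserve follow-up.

Most people would rescreen against T37A/T46A/S65A/T70A (4A) and drop anything that adds puncta. However, 4A still responds to mTORC1 inhibition in this reporter format, so that filter can remove real inhibitors.

1. Keep compounds that raise puncta in both wild type and 4A, because true inhibitors can do both.
2. Make the always-on line by substituting alanine for every 4EBP1 serine and threonine, since the remaining regulatory sites are unmapped. Alanine replacement of the RAIP docking motif also works but is less well characterized.
3. Validate it with vehicle and 50 nM Torin1 for about 12 hours. At matched expression, the percentage of cells above ten puncta must be equally high in both.
4. Include wild type and 4A on that plate. Experience varies among laboratories, so confirm the residual response locally.
5. Test hits on the nonbinding Y54A/L59A line, because a saturated positive control can conceal aggregation.
6. Blot endogenous phospho-S6K and phospho-4EBP1 before ordering, since phosphatases also influence puncta. Prioritize compounds that lower both and leave Y54A/L59A diffuse.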